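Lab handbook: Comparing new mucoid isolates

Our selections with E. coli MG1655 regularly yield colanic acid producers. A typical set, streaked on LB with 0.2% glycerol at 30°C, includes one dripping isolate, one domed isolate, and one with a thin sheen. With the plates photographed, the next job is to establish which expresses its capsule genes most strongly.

Rank the isolates by transcript measurements, because dripping colonies can reflect shedding and a thin sheen can conceal much higher expression.

1. Grow isolates and parent in matching broth at 30°C. Collect exponential and stationary samples, as rankings can shift.
2. Centrifuge 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by its initial value. Never discard cloudy liquid, which may hold cells with anchored capsule.
3. Assay *wza* and *rprA* by RT-qPCR, normalizing to 16S rRNA and then MG1655. The first gives your ranking, and the second checks Rcs activation.
4. To explain the colonies' appearance, compare whole culture with the clear top zone of an unboiled aliquot spun at 15,000 × g for 30 minutes. Avoid filters, which can trap free polymer.
5. Boil both for 15 minutes, clarify, digest nucleic acids and protein, and dialyze. Assay fucose against standards with sulfuric acid and cysteine near 400 nm. Cell-free divided by total fucose gives the shed fraction.
6. Report appearance separately. Evidence relating it to broth measurements is limited, so faint mucoidy does not prove strong expression.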